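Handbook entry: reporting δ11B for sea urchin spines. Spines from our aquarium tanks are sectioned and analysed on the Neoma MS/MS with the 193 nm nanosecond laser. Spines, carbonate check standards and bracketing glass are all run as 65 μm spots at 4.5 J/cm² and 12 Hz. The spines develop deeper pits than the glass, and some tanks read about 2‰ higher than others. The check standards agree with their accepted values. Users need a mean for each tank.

These values come from normalising each spine's boron ratio to the glass measured before and after it.

1. Read the logged diameters, because this instrument gives high δ11B when the carbonate beam is wider than the glass beam. Both are 65 μm here, so that cause is absent.
2. Apply ordinary bracketing. Deeper pits call for no adjustment, since equal diameters work even when ablation rates differ.
3. Report each tank's mean and uncertainty. The check standards confirm accuracy, so treat differences beyond that uncertainty as differences between the spines.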